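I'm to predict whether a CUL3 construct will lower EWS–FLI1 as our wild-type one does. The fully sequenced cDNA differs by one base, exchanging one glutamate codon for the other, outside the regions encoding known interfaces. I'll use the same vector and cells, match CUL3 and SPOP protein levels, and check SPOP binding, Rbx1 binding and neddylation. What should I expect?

Unequal expression is the obvious worry, but matching protein levels removes it.

I would be inferring finished work from early signs, much as a plasmid's resistance marker promises fluorescent spores although many stay dark. In CUL3, even a conservative, remote substitution can pass these checks yet impair degradation, apparently by weakening SPOP's binding to substrate. A missense change would therefore need substrate pull-downs and ligase depletion.

But that defect requires an altered protein. Both codons specify glutamate, so this scaffold is wild type, and SPOP has exactly its usual partner.

I expect normal assembly and the usual fall in EWS–FLI1. I'll run the routine checks and use the construct.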